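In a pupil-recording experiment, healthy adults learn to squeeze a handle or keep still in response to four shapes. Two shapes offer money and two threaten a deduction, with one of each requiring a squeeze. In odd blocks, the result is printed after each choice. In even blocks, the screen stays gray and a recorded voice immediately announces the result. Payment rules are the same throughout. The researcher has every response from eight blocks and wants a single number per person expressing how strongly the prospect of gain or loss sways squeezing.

Begin with how a squeeze comes about. In a simple additive description, a person has a baseline squeezing probability b. Learning adds an amount L when squeezing is correct and subtracts it when keeping still is correct. A Pavlovian tendency adds P for gain cues and subtracts it for loss cues.

Accuracy equals the squeezing probability on go trials and its complement on nogo trials, which gives four expressions:

- Go-to-win accuracy is b + L + P.
- Go-to-avoid accuracy is b + L − P.
- Nogo-to-win accuracy is 1 − b + L − P.
- Nogo-to-avoid accuracy is 1 − b + L + P.

Subtracting the second from the first leaves 2P, as does subtracting the third from the fourth. Therefore:

Bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) = 4P.

Averaging the four instead gives 0.5 + L, which shows why overall accuracy cannot supply the number wanted.

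Next, decide which blocks can be combined. When outcomes are withheld in some blocks, responding can fall mainly for loss cues, perhaps through lower perceived control or greater caution. Measured bias then grows, and a pooled score blends two different conditions. Here, however, the voice announces every result while the screen is gray. Participants learn the consequence of each choice in all eight blocks, so that reason for separating them is absent.

Proceed with the ordinary calculation. For each person, pool the blocks, divide correct responses by trials in each condition, and apply the formula. A positive value means that gain cues draw more squeezing than loss cues. Report the group mean and its confidence interval together with the four accuracies, since the additive description is only approximate near ceiling. The pooled score is the single number the researcher needs.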